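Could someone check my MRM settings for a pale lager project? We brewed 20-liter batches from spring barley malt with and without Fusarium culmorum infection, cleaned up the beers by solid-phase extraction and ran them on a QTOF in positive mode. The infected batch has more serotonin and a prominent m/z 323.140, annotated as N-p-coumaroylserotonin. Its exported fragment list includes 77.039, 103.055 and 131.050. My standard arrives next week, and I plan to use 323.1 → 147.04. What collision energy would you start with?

Your fragment at 131.050 is cinnamoyl, one oxygen lighter than the coumaroyl ion you plan to monitor, and 103.055 and 77.039 are its breakdown products. Subtracting it from the precursor leaves 192.090, which is serotonin plus oxygen, or an isomer. The oxygen is thus on the amine side, and your lager's compound does not fit coumaroylserotonin, whatever the serotonin level or library score suggests. Adjusting collision energy will not fix the wrong product ion.

Make 323.1 → 131.05 your main transition and evaluate 103.05 and 77.04 for confirmation. Step through collision energies while injecting the infected lager extract.

When the standard arrives, add it to that extract with the 147.04 channel still active. Two peaks with different acyl ions settle the exclusion. Your chosen signal should also line up with the QTOF feature and be weaker in the uninfected batch.

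Until a matching standard exists, give relative areas for a putative oxygenated cinnamoyl-serotonin derivative, since these fragments do not locate the amine's oxygens. Recheck any new malt, which could contain genuine coumaroylserotonin.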